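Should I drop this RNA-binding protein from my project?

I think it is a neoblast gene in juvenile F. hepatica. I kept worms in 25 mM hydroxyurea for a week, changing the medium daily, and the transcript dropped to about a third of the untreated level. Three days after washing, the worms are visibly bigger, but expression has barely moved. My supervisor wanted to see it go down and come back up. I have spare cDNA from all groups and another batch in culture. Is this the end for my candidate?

Best answer: Keep it, because that is the pattern a neoblast gene should give here. After a week at 25 mM, flukes can start growing again without restoring proliferation. Expect EdU-positive nuclei to be around a seventh of control numbers even three days after washout. If the cells have not come back, their transcripts have no reason to.

Run nanos and argonaute on your spare cDNA, dividing each value by that of untreated worms of the same age. In your next batch, give separate treated and untreated worms a 24-hour EdU pulse ending at each harvest. If labelling and both markers stay down with your gene, take it forward to in situ co-localisation. If they recover and your gene does not, you have reason to doubt it.

Should your supervisor still want a rebound, pilot lower doses, shorter exposures and longer washouts until labelling both falls and returns. Do check this yourself, as the evidence is thin, the transcript behaviour is a prediction, and permanent cell loss is unproven.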